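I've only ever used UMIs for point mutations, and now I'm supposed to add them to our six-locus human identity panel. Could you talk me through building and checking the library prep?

I'd use a two-stage PCR based on SiMSen-Seq, which has been adapted for forensic STRs. The main difference from point mutations is stutter: slips during tagging survive consensus, so that step matters most.

1. Add a random UMI of about 12 bases to one primer per locus, and adapter handles to both. A hairpin protecting the UMI reduces primer dimers. Reads must span the UMI, the whole repeat and some flank on each side.
2. Start with 1 to 10 ng of DNA, roughly 50 nM primers and two to four tagging cycles. I'd try Phusion Hot Start II first. High fidelity and processivity don't guarantee low stutter, and the similar SuperFi II can give about twice as much here. The gap may differ on your panel, so compare a few tagging polymerases with the indexing enzyme fixed.
3. Remove leftover primers with beads so they can't retag products, checking that your shortest amplicon survives.
4. Index for about 25 to 30 cycles with unique dual indexes, clean up and check fragment sizes.
5. Sequence with PhiX for diversity, aiming for 10 to 20 reads per family.
6. Group by locus and UMI, require at least three reads and call whole-sequence consensuses. FDSTools can handle allele calling.

Pilot with a known control such as 2800M and blanks, checking concordance with capillary typing, allele balance and stutter before and after collapsing. Then run replicate dilutions to about 30 pg and known mixtures to set thresholds, and recheck stutter whenever you change enzyme or lot. Each template can yield several UMIs, so don't treat family counts as genome copies.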